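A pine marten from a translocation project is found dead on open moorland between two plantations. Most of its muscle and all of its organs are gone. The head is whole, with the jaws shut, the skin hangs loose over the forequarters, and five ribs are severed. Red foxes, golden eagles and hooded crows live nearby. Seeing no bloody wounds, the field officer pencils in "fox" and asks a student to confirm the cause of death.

**Where should the student look first, and why?**

The student should look inside the mouth, before moving or skinning the head. Feeding can erase fatal wounds, whereas feathers bitten from an attacker may survive behind closed jaws. Any feathers should be photographed in position, removed with clean forceps, kept dry and identified, since martens eat birds and crows scavenge.

**Do the skull and ribs support the officer's verdict?**

They do not. Eagles can leave a skull whole and cut ribs as they feed, and even tooth marks on ribs would show only that a mammal ate. After swabbing wound edges for DNA, the student should skin the nape and shoulders, seeking talon punctures or paired, crushing bites that bled.

**What should be recorded if the only further finding is an eagle feather behind the teeth?**

The entry should be probable eagle predation. A firm assignment needs talon wounds with hemorrhage, and without the feather the cause would be undetermined. This rule is borrowed from scant Arctic fox evidence, so it needs checking against tracks and signs of struggle.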